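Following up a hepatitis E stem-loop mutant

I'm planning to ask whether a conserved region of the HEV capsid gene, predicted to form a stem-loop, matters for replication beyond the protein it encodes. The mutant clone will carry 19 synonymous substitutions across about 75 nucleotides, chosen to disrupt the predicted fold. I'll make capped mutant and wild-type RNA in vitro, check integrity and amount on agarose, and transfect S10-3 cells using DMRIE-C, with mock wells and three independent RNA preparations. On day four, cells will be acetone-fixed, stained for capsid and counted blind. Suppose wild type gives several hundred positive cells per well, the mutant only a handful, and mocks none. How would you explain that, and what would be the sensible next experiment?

Let's put the sizes side by side. Several hundred cells against a handful is roughly a fifty- to hundredfold drop, from changing 19 of about 7,200 nucleotides. Capsid is made from subgenomic RNA, so staining requires replication, and the antibody sees an unchanged protein.

Could the new sequence simply be fragile or awkward? Our gels exclude a large transcription failure. We have altered only 0.3% of the genome, so a hundredfold loss through ordinary RNase attack would need an extraordinary hotspot. For translation, we have touched at most about 25 of 660 codons. Even slowing each from roughly 0.2 seconds to one second adds only 20 seconds to a two-minute job, against four days of accumulation. Neither plausibly explains the gap.

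So we most likely disrupted a cis-acting RNA element needed for replication or subgenomic RNA production, with the few positives reflecting residual activity. We haven't yet separated shape from sequence. Next we should compare smaller synonymous changes in each stem arm alone with a compensatory combination that restores pairing, alongside wild type and a polymerase-dead control. Rescue would implicate the fold. Measuring negative-strand and subgenomic RNA would then locate the defect, since total viral RNA will be dominated by transfected input.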